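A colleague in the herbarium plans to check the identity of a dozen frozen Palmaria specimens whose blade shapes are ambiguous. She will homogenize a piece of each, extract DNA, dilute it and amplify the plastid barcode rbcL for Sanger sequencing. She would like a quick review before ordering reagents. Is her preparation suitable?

Homogenizing frozen Palmaria causes trouble when the aim is to profile surface bacteria with universal 16S primers. Chloroplast DNA then uses up reads, and washing the bacteria off the blade reduces that loss. Her barcode, however, lies in the chloroplast genome, so breaking host cells releases exactly the template she needs. A wash would leave much of it behind. Homogenates do carry PCR inhibitors, which her dilution step already addresses. She should order the reagents and homogenize all twelve specimens as planned.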